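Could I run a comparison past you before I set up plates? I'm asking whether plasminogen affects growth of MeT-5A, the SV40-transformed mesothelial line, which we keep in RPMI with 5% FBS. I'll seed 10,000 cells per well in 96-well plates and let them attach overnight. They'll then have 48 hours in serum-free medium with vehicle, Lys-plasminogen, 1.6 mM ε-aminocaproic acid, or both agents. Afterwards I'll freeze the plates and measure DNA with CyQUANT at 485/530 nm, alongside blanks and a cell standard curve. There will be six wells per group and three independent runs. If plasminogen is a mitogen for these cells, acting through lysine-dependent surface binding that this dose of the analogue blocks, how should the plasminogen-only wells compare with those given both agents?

If this experiment misled despite good blanks and standards, the likeliest hidden step would be removal of the medium before freezing. CyQUANT measures only the DNA left behind. Plasmin generated on the cells could loosen their attachment, causing losses in plasminogen-only wells while the analogue protected the others. To erase a growth advantage of, say, 30%, nearly a quarter of the cells would have to be lost. That is possible with strong activation, but mesothelial cells adhere well and produce PAI-1, so it is not the expected outcome. Inspection before and after gentle aspiration would reveal it.

Serum withdrawal could also conceal an effect if it left the cells unable to divide. However, SV40 large T antigen weakens the usual arrest controls, and slower background growth generally makes a mitogen easier to detect. Forty-eight hours allows time for division, and 10,000 cells per well leaves some room for expansion. At 1.6 mM, ε-aminocaproic acid is unlikely to be toxic, and the analogue-only wells test that directly.

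Under the stated mechanism, plasminogen-only wells should give higher fluorescence, and therefore higher estimated cell numbers, than wells given both agents. With complete blockade, the combined wells should fall to about the analogue-only level, which should be close to vehicle. The difference will probably be moderate over 48 hours, and the comparison is sound as planned.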